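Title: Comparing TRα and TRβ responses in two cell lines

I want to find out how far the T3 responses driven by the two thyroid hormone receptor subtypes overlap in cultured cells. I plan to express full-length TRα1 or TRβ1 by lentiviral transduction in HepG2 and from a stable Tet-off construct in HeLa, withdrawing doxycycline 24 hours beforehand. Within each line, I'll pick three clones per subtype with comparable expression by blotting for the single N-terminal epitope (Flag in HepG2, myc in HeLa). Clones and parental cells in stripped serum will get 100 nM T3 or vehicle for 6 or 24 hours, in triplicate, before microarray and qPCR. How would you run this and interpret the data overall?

The comparison depends on both receptors being functional and similarly expressed, so consider the tags first. Flag and myc add only about ten residues at the flexible N terminus, away from the folded DNA-binding and hormone-binding domains. To distort the overlap, a tag would have to redirect one subtype across many genes. That is unlikely, and both subtypes carry the same tag within each line, which also lets you match their levels. I would keep them.

Blot under the assay conditions, process the subtypes together, and confirm induction of a known target such as KLF9. For each line and time, estimate T3 versus vehicle, using parental cells to identify background responses and clones as the biological replicates. Test the subtype-by-treatment interaction and plot the TRα fold changes against TRβ, because separate significance lists exaggerate differences. Confirm selected genes by qPCR.

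Read genes near the diagonal as shared, consistent departures across clones as subtype preferences, and differences that vanish by 24 hours as kinetic. Run it as planned, and report the overlap separately for each line.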